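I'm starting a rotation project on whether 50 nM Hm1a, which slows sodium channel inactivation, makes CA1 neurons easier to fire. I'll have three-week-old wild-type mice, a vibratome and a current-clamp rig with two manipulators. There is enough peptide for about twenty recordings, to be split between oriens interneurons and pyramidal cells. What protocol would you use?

You have a choice of routes for making these cells fire, and the routes involve different machinery. Whenever a test takes a shortcut to the output, it risks missing an effect on whatever was cut out. It also loses sensitivity if the response is far from its tipping point.

The shortcut here would be injecting one-second steps into the soma, which probably leaves out dendritic amplification. Firing rates during those steps can be unchanged by Hm1a, so you might use all your peptide and conclude that it does nothing.

Drive the cells through their synapses instead, at about 50% spike probability. Cut angled parasagittal slices to help preserve interneuron connections, and omit synaptic blockers. Record near −60 mV with no more than 50 pA of holding current. Use your second manipulator to stimulate the Schaffer collaterals, which excite pyramidal cells directly and oriens interneurons through them. Adjust until ten shocks at 1 Hz produce four to six spikes, wash in the drug, and repeat with the intensity unchanged.

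Compare the change in probability with that in vehicle recordings of the same duration. Expect both cell types to fire on more trials, including pyramidal cells with their inhibition intact.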